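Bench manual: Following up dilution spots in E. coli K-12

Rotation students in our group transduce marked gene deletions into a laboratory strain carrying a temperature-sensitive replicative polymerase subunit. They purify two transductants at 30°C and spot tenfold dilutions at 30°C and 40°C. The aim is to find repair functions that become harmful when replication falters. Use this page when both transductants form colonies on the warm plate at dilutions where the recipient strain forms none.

1. **Blot the transductants you spotted before interpreting the plate.** Grow them, the recipient and wild type at 30°C. Shift to 40°C, using a time course to find when the recipient's subunit is depleted, and probe for it with a loading control. If instability causes the defect, anything that raises the protein level may rescue growth.
2. **Compare each transductant with the recipient.** A restored band means the strain cannot show how bacteria manage without enough polymerase. Record that association and make no repair claim. This applies even when both transductants agree, because error-prone, slow-growing cultures can repeatedly produce and enrich suppressors.
3. **Trace the cause.** Move the deletion into fresh recipient cells, complement it, and sequence the polymerase allele. A stronger band alone does not prove a suppressor, since the deletion might slow degradation.
4. **Require genetic agreement.** Rescue should follow the deletion, reverse on complementation and recur with another deletion specific to that pathway. Blots miss suppressors that restore activity or bypass the defect. If the subunit proves stable at 40°C, rely on these tests.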